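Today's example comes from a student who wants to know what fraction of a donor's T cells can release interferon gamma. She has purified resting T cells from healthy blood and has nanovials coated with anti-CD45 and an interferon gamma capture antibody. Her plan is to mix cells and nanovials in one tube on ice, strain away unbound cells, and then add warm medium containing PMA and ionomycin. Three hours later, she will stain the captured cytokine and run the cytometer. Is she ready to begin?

Most of us would simply load cold, wash, stimulate and stain, and here that is the right choice.

Recall when loading needs more care. Plasma cells arrive already pouring out antibody, and ice does not stop them completely. While they are crowded together with the nanovials, their IgG lands on their neighbors' capture sites, so silent cells later look positive. For those cells, we mix in soluble anti-IgG at about 25 µg/mL beforehand and rinse it away before warming.

Now look at the order of her steps. Her T cells are resting, and they first meet the stimulus after loading and straining. There is essentially no interferon gamma in the loading tube, so a soluble antibody would have nothing to intercept.

She should therefore go ahead as written. Three hours is a reasonable start, because these cells need time to begin making the cytokine. She should carry along an unstimulated sample, set her gate on it, and report the percentage of nanovials holding one live cell that lie above that gate.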